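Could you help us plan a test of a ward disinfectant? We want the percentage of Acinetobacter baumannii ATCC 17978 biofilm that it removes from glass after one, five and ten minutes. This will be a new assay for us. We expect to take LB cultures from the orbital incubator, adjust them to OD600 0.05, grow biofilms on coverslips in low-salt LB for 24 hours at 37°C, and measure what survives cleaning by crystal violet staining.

A quick run of this plan would calculate removal from a needlessly thin biofilm. The untreated signal is your denominator, and when it is small, ordinary variation in washing and background can blur the contact times together. This strain lays down much more biofilm on glass when its starter has been grown without shaking. Adjusting a shaken culture to 0.05 does not make up the difference.

1. Grow the starter in LB for 24 hours at 37°C **on a stationary shelf**. Use the same vessel, volume and mixing before sampling in every run.
2. Measure its OD600 and dilute it directly into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl). The starter volume is 0.05 × final volume ÷ measured OD600.
3. Stand 18 × 18 mm coverslips vertically in a 12-well plate, with 3 mL per well. Fill all test and control wells from the same suspension, and include sterile-medium blanks.
4. Incubate for 24 hours at 37°C.
5. Apply disinfectant for each contact time. Give matched controls the product's diluent for the same time, and rinse them all alike. Put blanks through both treatments.
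6. Dry the coverslips, stain with 0.04% crystal violet for 20 minutes, and wash several times with distilled water.
7. Release the dye in a fixed volume of 33% acetic acid and read at 600 nm.
8. Subtract the matching blanks, then calculate percentage removal as 100 × (1 − treated ÷ control).

Never divide a treated reading from one kind of starter by a control from the other, since the starter difference would be counted as cleaning or would conceal it. Repeat on three days with fresh static starters, and report each contact time as stained biomass removed relative to that day's control.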